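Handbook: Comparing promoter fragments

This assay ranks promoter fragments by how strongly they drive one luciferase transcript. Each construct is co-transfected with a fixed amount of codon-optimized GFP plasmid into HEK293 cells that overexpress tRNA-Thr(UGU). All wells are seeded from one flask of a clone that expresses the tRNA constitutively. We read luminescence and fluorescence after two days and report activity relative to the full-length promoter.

1. Check whether tRNA supply differs between samples. Raising a scarce tRNA can increase even optimized GFP, so dividing by GFP across tRNA doses can hide a response. Here all wells share one tRNA level, and ordinary GFP normalization is appropriate.
2. Subtract readings from untransfected wells, because background distorts ratios.
3. Divide luminescence by GFP fluorescence in each well to correct for delivery.
4. Divide by the full-length promoter's ratio. Any constant boost to GFP cancels here.
5. Average independent transfections to reduce noise, and rank the fragments.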